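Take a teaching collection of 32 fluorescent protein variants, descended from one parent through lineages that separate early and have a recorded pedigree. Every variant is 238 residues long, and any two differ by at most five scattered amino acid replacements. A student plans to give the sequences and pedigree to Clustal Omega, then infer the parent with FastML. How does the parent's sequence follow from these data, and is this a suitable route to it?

Each modern residue descends from a position in the parent. Reconstruction treats an alignment column as the descendants of one such position. For a candidate parental residue a, it computes

P(a | column) = π(a) × P(column | a) / Σ π(b) × P(column | b),

where π is the model's residue frequency, the sum covers all twenty residues b, and the likelihoods are calculated along the pedigree.

The aligner's guide tree appears nowhere in this expression. It sets the order in which sequences are merged, so it affects the answer only by changing which residues share a column.

That influence matters in simulated divergent, indel-rich, star-like families. There, the true guide tree worsens near-root ancestors from Clustal Omega and PAGAN, and MAFFT L-INS-i or E-INS-i recovers them best.

These variants, however, have equal lengths and are about 98 percent identical or more. Any merging order puts position 1 with position 1, and so on through 238, without gaps. Identical columns give identical probabilities. The student should therefore align in Clustal Omega with the pedigree, run FastML and take the most probable root residue at each position.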